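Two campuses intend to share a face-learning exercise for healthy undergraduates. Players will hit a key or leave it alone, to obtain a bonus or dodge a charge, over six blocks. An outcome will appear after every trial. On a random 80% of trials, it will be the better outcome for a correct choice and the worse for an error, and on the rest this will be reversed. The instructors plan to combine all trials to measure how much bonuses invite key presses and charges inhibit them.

**Question 1. A classmate suggests analyzing the reversed 20% as "no-feedback trials." What concern lies behind the suggestion?**

The quantity being measured is Pavlovian bias, the leaning toward action for reward and inaction under threat. Among healthy young adults working with face cues, blocks that withhold feedback yield about 40% more of it than the feedback blocks interleaved with them. Merging those two kinds of block obscures how large the bias is in either.

**Question 2. Is the concern relevant to this exercise?**

It is not, because an outcome appears every time. A misleading outcome is still feedback, and it is a normal part of probabilistic learning. Players also cannot know when choosing which trials will be reversed. They never enter a stretch of play in which results are withheld.

**Question 3. How should the instructors proceed?**

They should mark a choice correct when it matches the face's assigned response, whatever outcome followed. Each player's bias is then the accuracy contrast (hit-for-bonus − hit-to-dodge) + (leave-to-dodge − leave-for-bonus). They should combine all six blocks and report that one value per player.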